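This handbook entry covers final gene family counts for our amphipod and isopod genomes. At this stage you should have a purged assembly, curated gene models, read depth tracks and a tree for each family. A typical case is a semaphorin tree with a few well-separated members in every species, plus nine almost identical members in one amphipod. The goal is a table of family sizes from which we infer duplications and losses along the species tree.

A gene is annotated once for every copy of the DNA that carries it. Nine semaphorins may therefore be one gene in a large virus integrated nine times. Introns, open reading frames, conserved motifs and normal depth cannot distinguish this from host duplication.

1. Align the candidates' flanks and search them against endogenous virus and repeat collections. This matters most because it reveals the repeated unit. Shared neighboring genes may indicate a larger element, so do not purge them as haplotypes. Copies in ordinary host sequence with no link to an element go to step 7.

2. Build a consensus from genomic BLASTN matches and extend it stepwise to both termini, aiming for three loci at every position. Allow hundreds of kilobases. Retain contigs without viral resemblance, since they may hold the host-like regions.

3. Predict genes, including spliced ones, and seek viral polymerase, capsid and envelope proteins. Add profile searches to protein searches, because identity may fall under 30%.

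4. Map the consensus to the assembly and intersect the matches with the candidates. Set the cutoff from the identity distribution. Above 95% can suit recent insertions, but will miss older ones.

5. Divide total nonoverlapping matched length by consensus length to estimate element copies. Cross-check with half the element-host junction count, since complete insertions have two ends, sometimes in telomeric repeats. Compare this with the clade size. Agreement is only suggestive until every member is placed inside an element.

6. Tabulate host, virus-borne and unresolved copies separately for every species, because relatives can carry very different amounts of one virus. Degraded insertions may resist reconstruction. How often viruses inflate counts is unknown, so check each assembly directly.

7. Assess host copies for allelism, duplication and gene conversion. Infer gains and losses from these alone, or viral insertions will be scored as host duplications.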